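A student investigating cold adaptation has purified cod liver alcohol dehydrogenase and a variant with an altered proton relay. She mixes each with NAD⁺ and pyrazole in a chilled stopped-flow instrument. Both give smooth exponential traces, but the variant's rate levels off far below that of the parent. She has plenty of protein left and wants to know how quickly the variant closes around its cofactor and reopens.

**Question 1. Her most important step is to compare chemically different trapping ligands. Which should she choose, and why?**

She should add trifluoroethanol and caprate. Bound pyrazole must lose a proton and form an adduct, trifluoroethanol only loses a proton, and caprate arrives ionized. A damaged relay can make the chemistry after binding rate-limiting. Since that chemistry is first-order, no amount of pyrazole accelerates it, and tidy, saturating kinetics can badly understate closure. If closure precedes trap binding, its rate constants must be identical with all three ligands.

**Question 2. How should she collect and compare the data?**

She should excite tryptophan at 295 nm and record quenching at 320–340 nm, mixing enzyme from one syringe with NAD⁺ (A) plus trap (L) from the other. Starting values to adjust for her enzyme are 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. She varies both ligands, treats the parent identically and fits:

k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L])

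She omits the K_ia term if it is undetermined, or uses a hyperbola if trap concentration has no effect. A large drop from the parent's k_lim and k_lim/K_A with just one trap implicates that trap's chemistry. She also follows proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches proton release and increases with pH indicates deprotonation of the ternary complex.

**Question 3. What can she report?**

She obtains closing and reopening constants by globally fitting the fastest trap's curves through numerical integration, with a fluorescence factor for each enzyme species. She checks the implied dissociation constants against steady-state values and rejects models needing very different closure constants for different traps. Her estimates remain model-dependent, since the approach rests on one mutant and even the fastest trap may be partly limiting. If the traps agree, her original assay was adequate.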